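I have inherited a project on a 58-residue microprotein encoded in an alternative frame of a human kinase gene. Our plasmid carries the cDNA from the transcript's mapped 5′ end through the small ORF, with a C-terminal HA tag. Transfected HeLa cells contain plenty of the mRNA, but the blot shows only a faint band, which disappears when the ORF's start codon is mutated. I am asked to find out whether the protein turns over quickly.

Could the cloning explain the faint band? When an internal ORF is cut down to its Kozak context, ribosomes can scan past it because helpful native upstream sequence is gone. Our insert starts at the transcript's own 5′ end, so none is missing and there is nothing to restore. I will go straight to the usual cycloheximide chase, loading enough lysate to quantify the band and normalizing to total protein. A parallel chase with a proteasome inhibitor will show whether any decay depends on the proteasome.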